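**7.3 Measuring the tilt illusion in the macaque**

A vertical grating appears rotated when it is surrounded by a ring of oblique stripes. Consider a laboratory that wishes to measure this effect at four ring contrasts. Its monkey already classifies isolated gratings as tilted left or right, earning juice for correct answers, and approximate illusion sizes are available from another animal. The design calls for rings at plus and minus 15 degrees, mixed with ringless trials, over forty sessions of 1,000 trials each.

Each choice in such a dataset arises from a percept, which the ring displaces, and a criterion, which rewards shape. When physical tilt determines payment, the monkey gradually adjusts its criterion for each ring until little illusion shows. Always rewarding near-vertical trials does not prevent shrinkage, since the remaining mistakes lie mainly in one direction.

The remedy is to score choices against perceived vertical. After all conditions have been sampled, update this joint model on every trial:

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

The terms are tilt x, cumulative normal Φ, lapse rate λ, noise S_c, common decision bias D and perceptual shift P_c, which equals zero without a ring. The posterior mean of P_c alone divides rewarded "left" from rewarded "right" answers. Gaussian priors, taken first from the other animal and then from preceding sessions, supply each day's starting boundaries.

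This procedure must begin when the rings are introduced, because it reads learned compensation as perception. It has had little testing in animals, so examine each ring's estimates for decline across sessions.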